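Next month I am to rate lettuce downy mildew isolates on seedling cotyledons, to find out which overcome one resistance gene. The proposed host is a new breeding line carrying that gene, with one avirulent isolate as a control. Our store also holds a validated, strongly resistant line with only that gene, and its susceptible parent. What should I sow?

Heavy disease on the new line might reflect its background. In canola blackleg tests, some backgrounds weaken a resistance gene until avirulent isolates sometimes look virulent. That varies by isolate, so one passing control cannot exclude it. I don't know whether this lettuce does the same, so I will check it with several avirulent isolates and a virulent one.

I will sow all three lines and retest high scorers on them side by side. I will call virulence only when both the validated line and its susceptible parent are fully diseased.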